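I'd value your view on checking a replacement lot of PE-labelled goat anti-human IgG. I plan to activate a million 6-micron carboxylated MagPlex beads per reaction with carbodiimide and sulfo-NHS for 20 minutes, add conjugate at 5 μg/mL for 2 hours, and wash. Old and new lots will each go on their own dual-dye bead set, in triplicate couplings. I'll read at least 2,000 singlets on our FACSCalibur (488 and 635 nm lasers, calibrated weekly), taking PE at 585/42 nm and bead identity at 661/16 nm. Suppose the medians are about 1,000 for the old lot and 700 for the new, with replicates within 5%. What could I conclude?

On its face, the new lot gives about 30% less PE signal, well outside your replicate scatter. Could the different bead sets explain that? Their internal dyes would have to contribute roughly 300 more units to one set's PE reading. But those dyes are excited by the red laser and emit well beyond your 585/42 window, and the beads are designed for use with PE. Any background difference should be far too small, as uncoupled beads would show. So the straightforward reading holds: coupled under the same conditions, the new lot delivers about 70% of the old lot's fluorescence per bead, and that difference comes from the conjugate preparation.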